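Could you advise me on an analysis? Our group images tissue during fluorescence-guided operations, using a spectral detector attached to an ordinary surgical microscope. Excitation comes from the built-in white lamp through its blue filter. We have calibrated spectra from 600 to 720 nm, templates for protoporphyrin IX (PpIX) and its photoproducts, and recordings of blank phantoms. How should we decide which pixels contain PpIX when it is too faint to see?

Start with the baseline, and give it freedom to go uphill. Autofluorescence alone would justify a downhill one, but your source also sends some unwanted long-wavelength light through its filter. The reflected portion increases across your window, and whichever contribution wins at a given pixel sets the slope. A downhill-only fit mistakes the excess for noise or fluorophore.

1. Fit your templates with nonnegative weights, together with a constant and the term (λ − 660)/60. Put no sign restriction on those last two weights.

2. Examine what remains in blanks, normal tissue and shiny spots. Experience with this straight baseline is limited, so introduce curvature or recorded leakage if you find repeatable structure.

3. Multiply (AᵀA)⁻¹, where A holds the model columns, by the residual variance. The square root of the PpIX diagonal entry is its standard error, and about four of these give the 99.99% half-width h.

4. Show pixels only where the PpIX weight a exceeds h, at opacity 1 − h/a. One universal concentration threshold would ignore how strongly blood reduces sensitivity.

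5. Verify detection on dilutions with matched blanks, demanding contrast-to-noise above three, and cross-check with a contact probe.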